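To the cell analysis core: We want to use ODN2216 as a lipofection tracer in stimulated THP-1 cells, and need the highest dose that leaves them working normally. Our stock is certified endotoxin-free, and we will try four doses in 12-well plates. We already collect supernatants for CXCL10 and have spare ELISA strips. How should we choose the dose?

Endotoxin is the usual concern, but your certificate covers it.

The convenient choice would let one secreted protein speak for everything the cell makes. Messages are not all affected alike when translation fails, so an exempt one can make badly damaged cells look fine.

CXCL10 is known to be such an exception. In monocytes lipofected with ODN2216-like DNA, its secretion barely changes while global translation drops, interferon nearly vanishes and viability falls. Your spare strips would therefore approve too high a dose.

Normal CXCL10 does not establish health, so measure synthesis itself. At each dose, include an equal mass of a control oligonucleotide with thymines replacing the terminal guanines, alongside untreated cells. At about six hours, pulse with 1 µg/ml puromycin for ten minutes, immunoblot, and compare with total protein staining. Measure viability too, and choose a dose that preserves both. If secreted interferon falls there while its mRNA holds, send us eight-hour samples for polysome profiling, since the blot cannot resolve individual transcripts.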